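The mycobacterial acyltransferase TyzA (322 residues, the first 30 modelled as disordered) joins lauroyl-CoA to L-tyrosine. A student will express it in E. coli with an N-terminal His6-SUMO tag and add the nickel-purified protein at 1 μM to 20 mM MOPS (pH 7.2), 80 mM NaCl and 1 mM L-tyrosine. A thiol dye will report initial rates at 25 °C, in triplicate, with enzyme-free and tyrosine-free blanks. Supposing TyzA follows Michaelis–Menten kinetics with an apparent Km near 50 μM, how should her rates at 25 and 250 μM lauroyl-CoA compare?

Let's start with what Michaelis–Menten analysis assumes: a freely dissolved substrate, present in excess over enzyme. Lauroyl-CoA is an amphiphile, so we should ask whether micelles reduce its free concentration. That would matter if they formed below 250 μM, as they can with palmitoyl-CoA. With four fewer carbons, however, lauroyl-CoA has a threshold roughly in the millimolar range, so we expect mostly monomers in this modest salt without added magnesium. Even at 25 μM, it exceeds enzyme 25-fold, so binding removes little.

We might also wonder whether the His6-SUMO tag hinders folding or binding. It sits beyond about 30 apparently disordered residues, which should act as a flexible spacer. Any inactive fraction would scale both rates equally and cancel. The tag would have to shift Km to affect our comparison, and we have little reason to expect that here.

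So we use v/Vmax = S/(Km + S). At 25 μM we get 25/75, or one third, and at 250 μM we get 250/300, or five sixths. Her blank-corrected initial rate at 250 μM should be about 2.5 times that at 25 μM.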